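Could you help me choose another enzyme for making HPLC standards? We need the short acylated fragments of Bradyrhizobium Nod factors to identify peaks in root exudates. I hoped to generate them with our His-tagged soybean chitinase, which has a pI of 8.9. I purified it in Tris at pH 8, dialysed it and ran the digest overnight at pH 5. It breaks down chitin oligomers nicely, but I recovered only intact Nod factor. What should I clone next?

Give your existing clone another chance first. Your workflow can conceal Nod factor cleavage even when oligomer digestion looks healthy. Make these three changes together, since it is unclear which matters most.

1. Purify cold at pH 7.5 in 50 mM sodium phosphate and 300 mM NaCl, using 10, 20 and 600 mM imidazole for lysis, washing and elution respectively.
2. As soon as the protein elutes, add one volume of glycerol and titrate to pH 7.0 with 500 mM sodium acetate, pH 4.0. Use it fresh, letting a large dilution replace dialysis.
3. Digest at pH 7.0 in 25 mM potassium phosphate containing 60 µM Nod factor, 0.25 µg/mL enzyme, 0.5% DMSO and 10 µg/mL BSA.

Start with 100 µL for 12 hours at 37 °C, beside an empty-vector control. Recover the fragments in n-butanol, separate them on C18 and verify their masses before using them as standards.

This approach may not transfer to every chitinase. If the pilot fails, vary the pH, enzyme dose and Nod factor structure before you start cloning.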